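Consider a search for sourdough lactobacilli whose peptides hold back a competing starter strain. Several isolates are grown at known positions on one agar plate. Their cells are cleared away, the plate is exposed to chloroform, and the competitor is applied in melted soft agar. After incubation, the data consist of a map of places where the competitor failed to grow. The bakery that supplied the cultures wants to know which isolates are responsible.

A gap in the lawn arises wherever enough inhibitor ends up, and it can get there in two ways. Material that enters the agar diffuses roughly equally in all directions, giving a circle centered on its maker. Material left on the surface meets moving liquid during the pour and may be deposited downstream as ribbons or disconnected specks. Poor diffusion can thus produce unexpectedly distant inhibition.

Three rules follow. First, because flow need not make circles, inspect everywhere and note irregular gaps as possible activity.

Second, because different sources can deliver material to the same point, location cannot establish origin. The decisive step is to leave only one possible source: regrow each isolate on a separate plate and require repeated inhibition, allowing its pattern to differ.

Third, because area partly reflects flow, it cannot give potency. Titrate the peptide in broth against a solvent control instead.

The surface route is a tentative explanation drawn from Bacteroides, but it makes predictions you can test in lactobacilli. Ribbons should change direction when the pour does, and plates lacking producers should grow unbroken lawns.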